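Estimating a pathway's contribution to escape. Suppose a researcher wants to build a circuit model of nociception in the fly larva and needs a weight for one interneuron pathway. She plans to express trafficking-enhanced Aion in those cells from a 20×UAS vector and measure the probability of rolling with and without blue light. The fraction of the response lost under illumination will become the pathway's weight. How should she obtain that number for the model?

The fractional loss is (B − L)/B, where B is the response before activation and L is the response afterwards. It describes the intact circuit only if B is normal. In Drosophila larvae, enhanced Aion expressed from 20×UAS lowers nociceptive responses before the activating light arrives. Although the evidence extends to just one behavioural readout and one interneuron pair, the consequence for a model is serious. If part of the pathway's contribution is already missing from B, light has less to remove, and the calculated weight is too small. The fitted model may then assign the missing influence to other pathways.

The researcher should use 5×UAS, which provides enough opsin for light-induced inhibition of the behaviour. She should measure B before the first blue exposure, both in these larvae and in identically reared animals lacking only the Aion transgene. A shortfall in the Aion group calls for trying lower expression before fitting anything. When the baselines agree, she should activate with 460 nm light, measure L and enter (B − L)/B from the 5×UAS larvae into the model.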